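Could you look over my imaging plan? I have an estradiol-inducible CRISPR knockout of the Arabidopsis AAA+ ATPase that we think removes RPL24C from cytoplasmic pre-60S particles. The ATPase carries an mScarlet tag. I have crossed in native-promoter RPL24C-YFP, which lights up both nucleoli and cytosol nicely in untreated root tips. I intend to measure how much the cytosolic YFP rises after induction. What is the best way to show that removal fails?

Use YFP-NOG1-1 as your reporter, and score its appearance in the cytosol. It is normally nucleolar, and its release from exported particles is thought to require RPL24C removal.

RPL24C-YFP already fills the cytosol, and that signal falls when release is blocked. The microscope adds free and bound protein together, so particles can retain more RPL24C while the cell dims. Waiting for a rise would make you miss the defect.

1. Check that uninduced YFP-NOG1-1 roots have nearly dark cytosol.
2. Image induced and control meristems at about three days with identical settings, identifying knockout cells by loss of mScarlet.
3. Subtract background from mean cytosolic intensity and look for an increase. The imaging evidence is thin, so set your threshold from variation among control roots.
4. Check shuttling with 10 µg/mL leptomycin B, which should hold the reporter in the nucleus.
5. Since other maturation defects could move NOG1-1, isolate cytosolic 60S fractions from callus on sucrose gradients six days after induction. Mass spectrometry, normalized to total signal, should show more RPL24C, NOG1-1 and BUD20 than in controls.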